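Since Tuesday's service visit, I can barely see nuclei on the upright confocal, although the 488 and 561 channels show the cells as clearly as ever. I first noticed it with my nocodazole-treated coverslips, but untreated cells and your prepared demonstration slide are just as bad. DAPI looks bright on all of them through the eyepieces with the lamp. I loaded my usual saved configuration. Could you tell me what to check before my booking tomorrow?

My best bet is that the 405 nm laser isn't reaching the sample. Bright DAPI by eye clears the staining, and the demonstration slide rules out nocodazole. The 405 often has its own power switch, shutter and fiber, so it could have been left off or misaligned during the service without affecting 488 and 561.

Check that it is switched on at the hardware, enabled in the software and showing no errors. Then scan the demonstration slide using a fresh configuration, since servicing can leave saved settings pointing to the wrong dichroic or detector. Start with 2 to 5% power, detection at about 420 to 480 nm, a 1 Airy unit pinhole and 600 to 700 V on a conventional PMT. If the nuclei return, rebuild and resave your configuration.

If they don't, turn on the transmitted light detector and scan with 405 alone, then 488 for comparison. Little or no image with 405 points to the laser, shutter or fiber coupling. A good image suggests the loss is on the detection side, so open the pinhole fully. Some brightening is normal, but a jump far greater than in the green channel suggests pinhole or 405 collimator misalignment. Take a quick z-stack too, in case DAPI now focuses at a different depth. If neither helps, send DAPI to a detector that works for another channel.

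Please send the facility your results today, with an image from before the service. Staff can measure 405 power at the objective and call the engineer back. Leave fibers and alignment to them, and don't look into the beam path.

If it isn't fixed by tomorrow, use DRAQ5 at about 5 µM for 15 minutes, provided you have a 633 or 640 nm laser and that channel is free. Widefield DAPI will also do for counting or mitotic scoring. Otherwise, fixed coverslips will generally keep for a week or two at 4 °C in the dark.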